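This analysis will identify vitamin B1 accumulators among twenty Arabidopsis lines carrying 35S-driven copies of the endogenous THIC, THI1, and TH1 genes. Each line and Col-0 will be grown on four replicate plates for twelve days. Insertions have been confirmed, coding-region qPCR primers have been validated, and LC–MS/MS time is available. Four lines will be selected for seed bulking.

No line will be excluded for normal total transcript. THIC and THI1 totals can both resemble wild type despite a greater than tenfold gain in free thiamin, apparently through repression of the native genes, including the riboswitch-free THI1.

Each plate will supply RNA and metabolites at a fixed hour. Totals will be calibrated to Col-0. Construct-specific transcripts, which must be undetectable in Col-0, will be calibrated to a weak confirmed overexpressor. Neither scale will be subtracted from the other. Because evidence for repression is indirect, native-only untranslated regions will also be assayed.

Thiamin, its monophosphate (TMP), its pyrophosphate (TPP), and the precursors HMP and HET will be quantified in untreated and phosphatase-treated extract halves. Differences will give the phosphorylated pools. Total B1, the molar sum of thiamin, TMP, and TPP, must agree with thiamin after treatment.

Selection will rest on transgene expression, free thiamin, and total B1, each reported separately. High HET with depleted HMP will flag possible pyrimidine shortage. Absent transgene signal with wild-type metabolites will flag probable silencing.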